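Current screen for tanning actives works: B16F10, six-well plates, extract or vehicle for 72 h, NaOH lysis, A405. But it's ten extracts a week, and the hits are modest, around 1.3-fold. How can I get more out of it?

I'd move to 96-well plates and count secreted melanin too, since B16F10 release much of their pigment into the medium you discard.

Seed about 3,000 cells per well in phenol red-free DMEM and treat next day, with three doses in triplicate and 10 µM forskolin as a control. That fits six extracts per plate, with PBS in the edge wells. At 72 h, read A405 directly, subtract cell-free extract blanks, and normalise to resazurin in fresh medium. Pilot this with your existing hits first.

A 1.3-fold effect is respectable for a crude extract, and fractionation may strengthen it. To try widening the window, add the highest αMSH dose that does nothing alone (titrate around 0.2 nM) and compare against that dose alone. Monocultures lack αMSH from keratinocytes, so this may also reveal potentiators you currently miss. Keep your six-well assay for confirmation, with and without αMSH, or use 24-well plates if the signal is too faint.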